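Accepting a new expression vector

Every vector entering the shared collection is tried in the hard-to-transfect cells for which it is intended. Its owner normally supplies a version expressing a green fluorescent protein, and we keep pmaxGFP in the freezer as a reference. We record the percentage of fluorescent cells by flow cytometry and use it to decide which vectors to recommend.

The cytometer produces this percentage by counting cells brighter than background, so faint expressers go uncounted.

1. Clone the candidate's exact reporter and start context into the reference backbone. Even the closely related TurboGFP can give lower brightness and fewer positives than pmaxGFP's own reporter, flattering the reference.
2. Transfect candidate, matched reference and original reference at equimolar doses on several days, because runs vary.
3. Rank by the same-day ratio of candidate to matched reference, which isolates the vector.
4. Compare the two references to measure the reporter's contribution, because existing evidence is too limited to predict it.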